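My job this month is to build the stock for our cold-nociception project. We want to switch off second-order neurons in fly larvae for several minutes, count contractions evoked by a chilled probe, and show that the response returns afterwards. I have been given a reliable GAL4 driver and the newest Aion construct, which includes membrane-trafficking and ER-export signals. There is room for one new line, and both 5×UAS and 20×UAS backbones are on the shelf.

I am tempted by 20×UAS, but this construct already reaches the membrane efficiently and should need less expression than its parent. More could weaken the response before I ever switch on the light, leaving less to suppress and no normal state to recover to. I will use 5×UAS at attP2. That defect is known from just one circuit, so my first test will compare dark-reared, retinal-fed larvae with parental and no-retinal controls. If they differ, I will exclude light leaks and lower expression. Only a normal baseline with inadequate silencing would justify more.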